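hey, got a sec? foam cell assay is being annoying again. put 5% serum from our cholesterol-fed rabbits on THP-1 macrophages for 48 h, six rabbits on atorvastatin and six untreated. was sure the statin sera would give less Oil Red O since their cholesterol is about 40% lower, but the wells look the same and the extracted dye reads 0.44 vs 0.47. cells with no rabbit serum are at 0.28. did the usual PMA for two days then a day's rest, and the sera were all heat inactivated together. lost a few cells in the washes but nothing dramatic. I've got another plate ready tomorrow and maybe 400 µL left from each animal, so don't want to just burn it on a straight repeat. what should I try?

My bet is that you're saturating uptake. Cholesterol-fed rabbits often reach 1,000 mg/dL or more, so 5% serum supplies around 500 µg/mL cholesterol, largely as β-VLDL. Even 40% less could load the cells fully.

I'd use tomorrow's plate for a titration:

1. Pool 40 µL per rabbit into one statin and one untreated pool. Run each at 0.1, 0.3, 1, 2 and 5% in triplicate. At 0.5 mL per well, that takes about 125 µL per pool.
2. Keep the medium constant, ideally with 0.2% BSA replacing FBS, and stay at 48 h. Include wells without rabbit serum and, if you have it, 50 µg/mL acetylated LDL as a positive control.
3. Stain cell-free wells too, since dye on plastic could explain much of that 0.28. Photograph the wells before extraction so you can correct for cell number.

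If the curves separate, run the individual rabbits at a concentration on the rising part. Use equal serum volumes, because matching cholesterol would remove the difference you're testing.

If the cells are full of droplets but absorbance barely moves, the stain is limiting, so switch to an enzymatic cholesteryl ester assay normalized to protein. If the curves rise well but overlap, measure VLDL and LDL cholesterol in the pools, as the particles doing the loading may have fallen less than the total.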